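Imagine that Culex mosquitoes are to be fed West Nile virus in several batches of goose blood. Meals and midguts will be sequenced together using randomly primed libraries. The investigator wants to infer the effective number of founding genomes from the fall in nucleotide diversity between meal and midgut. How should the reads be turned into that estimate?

Randomly drawing N founders from a population with diversity P leaves expected diversity M = P(1 − 1/N). Ignoring later mutation, drift and selection, N = P/(P − M).

Sequencing, however, measures real variation plus spurious calls. If the meal alone carries an extra contribution E, the estimate becomes (P + E)/(P + E − M). As E grows, this approaches one, however many founders there were.

Such a meal-specific excess occurs with chikungunya in sheep blood, where some batches yield extra low-frequency G>U calls even without acoustic shearing. Whether West Nile virus in goose blood behaves likewise has to be checked.

Total diversity cannot separate P from E, but an excess concentrated in one substitution shows up when calls are split by type. At matched depth, calculate for all twelve changes:

f(X>Y) = Y reads at reference-X positions / all reads at those positions.

Compare these across every meal and midgut. Withhold the estimate for any batch where f(G>U) stands out. If it is similarly low throughout, take the unfiltered meal diversity as P and solve for N.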